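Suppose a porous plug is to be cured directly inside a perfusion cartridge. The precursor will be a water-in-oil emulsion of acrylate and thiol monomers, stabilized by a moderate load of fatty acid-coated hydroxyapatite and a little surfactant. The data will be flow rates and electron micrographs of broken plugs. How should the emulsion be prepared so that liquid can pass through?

Most people would premix both stabilizers. But flow requires droplets that survive until curing, then windows between the pores they leave. Preliminary evidence says surfactant added before any water prevents the first, while surfactant added after all the water prevents the second. That leaves the middle: shake in most of the water, add monomer-diluted surfactant, then shake in the last portion. This gives stable emulsions and connected pores.

Labs' results differ, so compare all three orders with dose and mixing matched. Fill cartridges using the simplest that stays emulsified and shows windows in micrographs.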